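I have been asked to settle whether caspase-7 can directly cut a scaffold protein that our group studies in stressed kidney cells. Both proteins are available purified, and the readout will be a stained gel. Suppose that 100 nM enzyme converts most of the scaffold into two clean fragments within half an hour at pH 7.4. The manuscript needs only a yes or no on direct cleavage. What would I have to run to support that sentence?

Most people would first repeat the digest in ordinary neutral buffer with specificity controls. Is there any reason for me to do more?

There would be if the cutting were faint. Caspase-8 cuts gasdermin E weakly in standard buffer but markedly better at pH 6.5, so a single neutral condition can make a direct substrate look poor. Other pairs need not share that preference, but with weak cleavage and cells that acidify, I would compare pH values before suggesting an indirect route.

Here, though, most of the substrate is already cut at pH 7.4, and I only need to know whether the enzyme can do it. Neither faster nor slower cleavage in acid could change that answer. My effort belongs in showing that the activity comes from the caspase.

First, I will make 25 mM MES, 25 mM HEPES, 100 mM NaCl, 0.1% CHAPS, 10% sucrose and 10 mM fresh DTT, adjusted to pH 7.4 at 37 °C.

Next, I will incubate 2 µM scaffold with and without 100 nM caspase-7, stopping samples at 0, 30 and 120 minutes. The tube without enzyme will reveal any breakdown that comes from the substrate preparation itself.

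Alongside these, I will run a reaction with a caspase inhibitor and another using scaffold whose suspected cleavage-site aspartate is changed to alanine. Both should abolish the fragments, tying them to caspase activity at that site.

Finally, I will load everything on one gel and estimate the fraction cleaved in each lane. Identifying the responsible protease inside kidney cells would take separate depletions, but the manuscript makes no such claim.

I will go ahead with neutral buffer alone and, with clean controls, report that caspase-7 directly cleaves the purified scaffold at pH 7.4.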